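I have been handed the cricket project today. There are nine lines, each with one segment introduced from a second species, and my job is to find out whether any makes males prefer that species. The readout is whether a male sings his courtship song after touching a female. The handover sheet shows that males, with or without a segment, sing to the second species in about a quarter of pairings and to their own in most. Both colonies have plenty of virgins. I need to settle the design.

I will split each line's males evenly between females of the two pure species and compare the singing rates within that line. I would only breed F1 females as a halfway target if the second species drew essentially no song, since one segment might then change preference without breaking through the refusal. A quarter of pairings already produce song, so that worry does not apply. The existing colonies will serve, and I will look for lines that sing more often to the second species than to their own.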